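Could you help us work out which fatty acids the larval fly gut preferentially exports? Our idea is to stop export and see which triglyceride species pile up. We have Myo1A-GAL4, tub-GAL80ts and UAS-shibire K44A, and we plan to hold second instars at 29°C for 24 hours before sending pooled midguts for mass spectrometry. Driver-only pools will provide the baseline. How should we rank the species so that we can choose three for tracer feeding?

Change the harvest to about 6 hours before ranking anything. Your ranking assumes that the guts still hold what they failed to export. With dominant-negative dynamin, droplets accumulate within 3 to 6 hours but have largely receded after a day, possibly because uptake fails too. You could end up choosing tracers from whatever remains after that decline.

1. Since the exact peak is unknown, image Nile red staining at 0, 3, 6, 9, 12 and 24 hours. Adopt the first time that looks like lipophorin knockdown.
2. Keep larvae at 18°C until nearly ready, then stagger transfers to warm food so that all pools, including controls, get equal induction.
3. Confirm loading in siblings, and measure total triglyceride in spare guts to set the amount of internal standard.
4. Normalise each species to polar lipid, subtract the control mean, and rank the excesses. Also compare each species' share of the excess with its share in controls.

Treat the leaders as candidates for your tracers to test, because synthesis and consumption also shape the stored pool.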